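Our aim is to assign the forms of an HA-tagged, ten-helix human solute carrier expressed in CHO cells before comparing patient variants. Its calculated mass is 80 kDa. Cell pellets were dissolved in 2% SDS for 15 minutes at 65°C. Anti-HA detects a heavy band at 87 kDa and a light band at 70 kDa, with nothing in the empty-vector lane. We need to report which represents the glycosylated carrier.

No band will be assigned until two preparations of the same cells share a gel. One will follow the existing procedure. For the other, membranes will spend a night at 4°C in 1% dodecyl maltoside with protease inhibitors, and the cleared extract another night, unheated, in reducing SDS buffer.

Even 65°C in SDS can aggregate most of a multipass carrier into one tidy band near its calculated mass, and the real glycosylated monomer can run lower. If gentle handling moves signal from 87 to 70 kDa, we will report probable aggregate and candidate monomer, respectively. If nothing moves, genuine modification remains plausible.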